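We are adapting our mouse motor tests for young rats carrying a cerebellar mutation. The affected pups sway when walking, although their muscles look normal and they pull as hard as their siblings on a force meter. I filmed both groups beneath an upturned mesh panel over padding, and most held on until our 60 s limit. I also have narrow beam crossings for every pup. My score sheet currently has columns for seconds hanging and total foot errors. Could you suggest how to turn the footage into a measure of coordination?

An animal that takes its hind feet off the mesh and stays up may be showing that it has support to spare. Healthy mice do this many times more often than ataxic mice, which hold on and make short stops, even when the two hang equally long. If your rats behave similarly, a column of total foot errors would count against the healthiest pups. The evidence comes from a single mouse model, so you will need to establish the direction in rats.

First, conceal the genotypes and use a few pilot clips to fix your definitions. Begin with about 1 s as the shortest pause. Ataxic mice average less than 3 s per stop, so a longer threshold could hide much of the behaviour.

Second, replace the error column with three columns. One is for hindlimb releases, in which the hindpaws leave while the forepaws keep hold. Treat these as tentatively favourable and never add them to errors. Another is for clear missed grasps and grip loss followed straight away by a fall. The last is for forelimb releases, which have no assumed meaning.

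Third, record the number and summed length of pauses, with larger values provisionally indicating poorer function.

Fourth, retain seconds hanging and state how many pups reach 60 s. Matching times near that ceiling do not demonstrate normal coordination. Where times differ, express counts and immobile time per second on the mesh.

Fifth, use your beam data to compute Spearman correlations separately for affected and unaffected pups, so that genotype cannot generate the relationship. Look for releases accompanying fewer missteps, and for immobility accompanying slower crossings and more slips. Should releases accompany bad crossings or early drops, they may be failures in your rats.

Finally, word the conclusion cautiously, because a tired or less exploratory pup could also move little.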